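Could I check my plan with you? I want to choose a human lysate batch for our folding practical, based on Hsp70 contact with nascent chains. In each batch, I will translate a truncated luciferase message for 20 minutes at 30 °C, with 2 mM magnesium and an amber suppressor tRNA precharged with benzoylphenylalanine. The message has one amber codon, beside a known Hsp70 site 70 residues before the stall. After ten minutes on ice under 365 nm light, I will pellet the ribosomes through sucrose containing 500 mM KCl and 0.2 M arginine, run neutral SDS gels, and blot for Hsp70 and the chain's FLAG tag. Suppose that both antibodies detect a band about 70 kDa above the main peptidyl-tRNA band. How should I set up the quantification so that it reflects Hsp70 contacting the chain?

The natural measure is the fraction of stalled chains carrying Hsp70, provided that the upper band is a photocrosslink and the lower band contains comparable chains in every batch.

Could Hsp70 simply be riding along with the ribosomes? The salt and arginine should strip most of it, and any survivor should run near 70 kDa in SDS, below your shifted band. Ubiquitinated chains or another crosslinked partner could contribute FLAG signal, but neither explains Hsp70 reactivity at the predicted size. A light-independent adduct is unlikely, although only an unirradiated sample would reveal that background.

Could real contact be missed? The exit tunnel covers roughly 30 to 40 residues, so a probe 70 residues back should be exposed. Chilling slows Hsp70 release, which favours capture. Crosslinks accumulate during irradiation, however, so the result is a relative contact index under your conditions, rather than occupancy at 30 °C.

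Could batches differ for reasons unrelated to Hsp70? Translation yield and ribosome recovery cancel in a within-lane ratio. Chains terminating at the amber codon are released and stay out of the pellet, so suppression efficiency largely cancels too. The exception would be chains that pass the codon with an ordinary amino acid, through readthrough or recharging of the suppressor. These would join the main band without being able to crosslink, and could make a good batch look poor. I would expect them to be a minority, but precharging does not exclude them.

I would therefore quantify from the FLAG channel alone, dividing the shifted band by the sum of the shifted and main peptidyl-tRNA bands, using background-subtracted signals in the linear range. Use the Hsp70 blot to establish identity, and rank batches by their mean ratio across replicate translations. For each batch, include a no-UV sample, subtracting its ratio, and a reaction with uncharged suppressor, which should give little stalled full-length product.

I expect both controls to be nearly blank at the relevant positions, and am fairly confident that the ratio will reflect Hsp70 contact. Choose the batch with a reproducibly high ratio and an easily visible band.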